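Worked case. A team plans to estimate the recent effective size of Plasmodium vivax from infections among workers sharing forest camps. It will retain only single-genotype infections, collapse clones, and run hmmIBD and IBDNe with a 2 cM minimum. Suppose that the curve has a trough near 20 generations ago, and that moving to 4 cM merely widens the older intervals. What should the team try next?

Phasing error is the familiar worry in vivax, but single-genotype infections provide haploid sequences directly. More relevant is that the samples come in small, connected groups. Such groups often contain immediate relatives, and when all periods are estimated jointly, strain from a few extreme pairs can emerge far from their own time.

Campmates may carry sibling parasites whose long segments pass both cutoffs. The team could mistake the trough's persistence for proof of a bottleneck, while sacrificing older information to the wrong filter.

In falciparum-like simulations, segments with a common ancestor less than 1.5 generations ago account for part of such a trough, even without calling error. Laboratories have had mixed results, and vivax needs its own benchmark, so here this is a suspicion to test.

Return to 2 cM and simulate a smooth history with the appropriate recombination rate, marker density and sample size, saving the genealogies. Remove true segments younger than 1.5 generations, together with calls overlapping them in the same pair. Fit true and called segments before and after removal. If relatives contribute, the trough should become shallower in both.

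Field segments cannot be sorted by age, so next prune genomes at several thresholds reaching a quarter to half of the map shared. Calibrate this unvalidated approximation in the simulations, because excessive pruning can raise recent estimates. Until independent evidence supports a bottleneck, describe the trough as a possible artifact.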